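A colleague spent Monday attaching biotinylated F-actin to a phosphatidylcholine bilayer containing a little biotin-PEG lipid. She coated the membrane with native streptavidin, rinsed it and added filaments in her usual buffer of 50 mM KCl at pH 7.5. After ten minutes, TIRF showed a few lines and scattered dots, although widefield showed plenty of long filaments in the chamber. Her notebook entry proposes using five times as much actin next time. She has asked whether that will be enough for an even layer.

She should raise the salt before spending more actin. Widefield already shows an ample supply, so the likely difficulty is getting it to the surface. Native streptavidin, with a pI around 5, is negative at pH 7.5, as is actin. At 50 mM KCl, their repulsion keeps most filaments from bringing their biotins into the binding pockets. A larger dose leaves that barrier in place and encourages clumping.

The main correction is to load in 0.5–1 M KCl, which screens the repulsion. This choice belongs to her particular linker. Positively charged avidin loads well at 50 mM and poorly at 1 M, while neutravidin tolerates both. Recombinant streptavidins closer to neutrality may resemble neutravidin.

For the repeat, she should use about 0.1 mol% biotin-PEG lipid and phalloidin-stabilised filaments with biotin on one sixth of the monomers. After saturating with streptavidin and rinsing, she should deliver filaments through a cut tip to give roughly 10–100 nM actin. Each dose needs about ten minutes, and two to five doses usually bring coverage to a plateau. She should then wash with five to ten chamber volumes at the same high salt.

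Success will appear as motionless lines in TIRF. Monday's dots may have been filaments caught at one point, which she can recognise by their swaying in widefield. Once the layer is dense, additional floating filaments simply indicate that it is full.

She also needs a parallel chamber with unbiotinylated filaments, since coverage alone cannot show what holds them down. Substantial retention there would be a reason to change to neutravidin. Finally, she should verify that the layer survives transfer into imaging buffer.

This advice rests mostly on qualitative images without proof of specificity. Running her original buffer alongside the new one will show whether salt was the obstacle.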